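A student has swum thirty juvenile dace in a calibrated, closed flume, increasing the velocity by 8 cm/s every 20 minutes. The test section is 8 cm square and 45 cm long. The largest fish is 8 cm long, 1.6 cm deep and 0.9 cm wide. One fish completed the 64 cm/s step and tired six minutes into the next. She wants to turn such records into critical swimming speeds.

A fish that completes speed U but fails at U + ΔU has a limit somewhere between them. Crediting the final increment in proportion to the time endured, t, out of the step duration, Δt, gives Ucrit = U + (t/Δt)ΔU.

This assumes that the calibrated speed represents what the fish experiences. A body blocking a fraction b of the section forces the same discharge through the remainder, raising mean speed there by a factor of 1/(1 − b). As b approaches 10%, uneven acceleration and altered swimming can depress the result by roughly a fifth, well beyond what the standard correction restores. Sections shorter than four body lengths can also depress it.

Here the largest body has an area of π × 1.6 × 0.9 / 4 = 1.13 cm² in a section of 64 cm². Blockage is therefore 1.8%, already at the level recommended for accurate work, and the section exceeds five body lengths.

The ordinary calculation stands. This fish scores 64 + (6/20) × 8 = 66.4 cm/s, and she can treat the other records likewise.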